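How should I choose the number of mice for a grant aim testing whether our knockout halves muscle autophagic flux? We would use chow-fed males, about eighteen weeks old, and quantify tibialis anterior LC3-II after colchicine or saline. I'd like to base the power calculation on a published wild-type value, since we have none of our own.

Those flux values come from restricting LC3-II clearance and subtracting the saline level from the colchicine level. At 0.4 mg/kg/day, fed mice usually show a rise, but findings vary by lab, and an absent rise leaves nothing to halve. Pilot two days of dosing in your fed wild types. Should a technically sound pilot show nothing, budget for approved, monitored fasting during treatment and reframe the aim around induced flux. Don't escalate to 0.6 mg/kg, which can be lethal. Otherwise, power the genotype-by-colchicine interaction using your own fed rise and variance.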